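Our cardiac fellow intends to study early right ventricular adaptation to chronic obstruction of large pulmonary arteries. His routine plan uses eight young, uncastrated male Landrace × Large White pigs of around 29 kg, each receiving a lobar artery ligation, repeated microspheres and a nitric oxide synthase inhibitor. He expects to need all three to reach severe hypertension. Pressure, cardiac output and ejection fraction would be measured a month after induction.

The endpoints are reasonable, but the three insults are unnecessary. They add a thoracotomy and a drug with systemic effects, both of which complicate the cardiac measurements. Long silk suture is enough in these animals. A month after induction it leaves large arteries blocked, mean pulmonary pressure close to 50 mmHg, and output and right ventricular ejection fraction reduced.

The revised methods should specify three weekly catheterizations, directed left, right and left, with the right cranial lobe artery untouched. With the pig normocapnic on room air, he should pass 15 cm strands of size 0 silk through a pulmonary sheath one by one, flushing with saline and expecting to need 15–30. The cutoffs are mean pulmonary pressures over 40, then 45, then 50 mmHg. Falling output, mean systemic pressure below 60 mmHg or complete occlusion overrides those targets.

Eight pigs should leave about six survivors. He should not expect ventricular fibrosis or raised NT-proBNP at this stage, which is acceptable for a study of early adaptation. I support proceeding with silk as the only insult.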